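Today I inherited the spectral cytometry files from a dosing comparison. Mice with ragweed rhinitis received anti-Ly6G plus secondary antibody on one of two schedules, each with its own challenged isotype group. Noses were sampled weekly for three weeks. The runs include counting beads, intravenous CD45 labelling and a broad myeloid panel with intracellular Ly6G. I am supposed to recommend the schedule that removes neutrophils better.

I could rank the schedules by total neutrophils, but identical totals might contain quite different survivors. Extended treatment can hold down nasal Siglec-F+ neutrophils while reducing Siglec-F− ones only erratically. Recording more colours will not help if I then merge those populations.

After unmixing, I will select live, single CD11b+ leukocytes that contain Ly6G and lack the intravenous label. I will separate them by Siglec-F, setting the boundary with a fluorescence-minus-one sample, and use the beads to obtain cells per nose. For every combination of schedule, week and subset, I will compute 100 × (1 − treated mean / corresponding isotype mean) and its confidence interval. Frequencies and totals will go alongside.

A schedule qualifies as general neutrophil depletion only if both subsets pass our cutoff throughout. If it clears just one, my recommendation must say that a negative experiment would leave the other untested. This imbalance has not appeared in everyone's hands, so I will look for it under each schedule before assuming it.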